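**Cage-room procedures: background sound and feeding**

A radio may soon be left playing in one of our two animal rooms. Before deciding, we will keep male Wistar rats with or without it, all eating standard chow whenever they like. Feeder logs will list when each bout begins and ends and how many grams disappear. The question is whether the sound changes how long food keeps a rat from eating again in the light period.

1. Base the analysis on gut fullness. In male Wistar rats taking chow freely by day, it forecasts pauses better than the satiety ratio, the first pause divided by the first meal's weight, which mispredicts across a wide range of meal sizes.
2. Set each rat's fullness to zero after a long break, to give a starting point.
3. Allow for emptying before each bout: remaining = max(0, √previous fullness − k × gap/2)². Use grams, seconds since eating stopped, and k = 0.00055. Add the bout's grams to get the new fullness.
4. Pool light-period meals within each room, because individual pauses vary widely, and fit pause = a + b × fullness at meal end.
5. Read both lines at the same fullness, within the observed range, to compare like with like.

A new technician asks, "Why does the ratio do worse, and does the reason change anything?"

Probably leftovers from earlier meals make meal weight a poor guide, though the gain could come simply from using every meal and dropping strict proportionality. Fullness predicts better in these rats either way, so use it.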